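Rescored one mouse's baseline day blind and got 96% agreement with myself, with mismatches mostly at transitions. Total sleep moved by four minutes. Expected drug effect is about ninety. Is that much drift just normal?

Yes, that's normal, and 96% is good agreement for manual mouse scoring. Transitions are where you'd expect mismatches, because those epochs contain a mixture of states and could reasonably go either way. Four minutes is under 5% of your expected effect, and differences between animals will probably be much larger.

Go ahead and score the rest. Write down your transition rule, such as assigning whichever state fills most of the epoch, and keep it fixed. Code the filenames so you're blind to treatment, and mix baseline and drug days in random order so that any gradual change in your scoring affects both equally.

It's worth slipping one drug day in twice, since some drugs alter the EEG or make quiet wake harder to distinguish from sleep. If REM is also an endpoint, check its agreement separately, as it makes up too little of the day to affect the overall figure much. Keep the 96% and the four minutes for your methods section.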